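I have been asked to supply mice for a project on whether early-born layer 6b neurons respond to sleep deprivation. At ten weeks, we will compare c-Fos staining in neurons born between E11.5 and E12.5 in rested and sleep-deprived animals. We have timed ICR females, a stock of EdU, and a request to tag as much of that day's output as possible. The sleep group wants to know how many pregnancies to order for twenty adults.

The c-Fos comparison needs adults, so my first question is what the litters can tolerate. My instinct is to inject every four hours and catch every S phase. At this stage, however, six doses of 15 mg/kg can cost nearly every pup through stillbirth or abandonment. Ordering extra dams would not rescue that plan. The same schedule a day earlier spares a little over half, so I cannot borrow it from a neighboring window.

I will give 15 mg/kg intraperitoneally at noon on E11.5, 18:00, midnight and 06:00, counting noon on the plug day as E0.5. That should give viable pups with roughly five times the labeling of one pulse.

Survival on this schedule has no firm figure, so I will follow pilot litters through nursing before placing the order. Heavy losses would mean fewer injections, further apart. I will also compare newborn labeling with a single-injection control, then measure the fraction of adult layer 6b NeuN-positive cells carrying EdU. Unlabeled neurons cannot automatically be treated as born on another day.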